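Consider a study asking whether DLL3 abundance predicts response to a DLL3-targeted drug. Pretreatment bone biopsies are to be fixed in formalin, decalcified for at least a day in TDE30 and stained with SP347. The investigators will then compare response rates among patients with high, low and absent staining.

Analysts usually accept scores as given, but processing could put patients in the wrong groups. Prolonged TDE30 weakens genuine staining in cell blocks and, on slender, unquantified evidence from one line, can add false membranous signal. Effects in bone are uncertain.

Prefer Kristensen solution, which causes no detectable loss in cell blocks. Split formalin-fixed negative and low-positive tissues, decalcify half of each for the maximum time, and compare both halves using SP347 and a negative reagent control. Unless both tissues are unchanged, withhold membranous-only, weak and negative scores from the response analysis and seek better-preserved tumour.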